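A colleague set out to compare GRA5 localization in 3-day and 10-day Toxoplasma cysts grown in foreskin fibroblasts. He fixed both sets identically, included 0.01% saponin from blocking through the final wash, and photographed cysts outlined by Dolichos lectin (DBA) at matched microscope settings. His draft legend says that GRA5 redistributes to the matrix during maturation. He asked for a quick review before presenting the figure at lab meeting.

Repeat both ages with a single 10-minute treatment of 0.01% saponin after fixation, and leave detergent out of everything that follows. Mature cysts are more vulnerable to losing peripheral GRA5 during prolonged saponin exposure, so matched handling can itself create the appearance of redistribution.

Alongside these, block coverslips for 30 minutes at room temperature in either 0.01% saponin or 0.2% Triton X-100, and maintain that detergent during staining. They will show the young wall, which DBA fails to label at days 1 to 3 after the short treatment. Triton also shows what extraction looks like.

Choosing cysts by DBA would now exclude the briefly treated young ones. Use transmitted light, confirm with a bradyzoite marker, and report cysts with peripheral GRA5 over all cysts imaged for each condition.

If the day-10 rim persists after the short treatment, withdraw the redistribution claim. Matrix puncta cannot rescue it, because they could represent dislodged protein or protein that antibodies reach only with more detergent. For the same reason, avoid claiming that a dark matrix lacks GRA5.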